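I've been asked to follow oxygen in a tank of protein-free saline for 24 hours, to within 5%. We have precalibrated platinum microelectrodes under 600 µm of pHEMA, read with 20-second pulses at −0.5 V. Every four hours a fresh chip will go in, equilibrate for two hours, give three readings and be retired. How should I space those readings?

Fouling is the obvious fear, but there's no protein in the tank to deposit.

What about reading repeatedly through a long run? When using a sensor changes it slightly, the changes can pile up and pass for a signal. With this coating, pulsing every 2 minutes raises the current by roughly 65% in a day, which looks like rising oxygen.

That takes hundreds of pulses on the same electrode, though, and each of mine gets three in the tank. At a rough 0.1% apiece, that's 0.3%, and nothing carries over to the next chip.

The ordinary rule will do, then: wait for the consumed oxygen to diffuse back. I'll leave about 5 minutes between pulses, average the last 5 seconds of each, and report the mean of the three for that time point.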